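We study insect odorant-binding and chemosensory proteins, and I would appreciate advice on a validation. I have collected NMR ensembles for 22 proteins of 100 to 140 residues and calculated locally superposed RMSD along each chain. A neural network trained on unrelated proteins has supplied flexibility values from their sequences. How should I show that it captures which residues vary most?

Most people would first correlate the output with RMSD, perhaps adjusting for disorder. Simply spotting loops passes that test, because even ordered loops usually vary more than helices.

Make the network beat PSIPRED predictions coded as helix 1, strand 2 and coil 3. For each protein, calculate both Spearman correlations with RMSD, averaging ties, and subtract the rule's from the network's. Claim added skill only if the median difference is positive and a Wilcoxon signed-rank test is significant. For perspective, expect only about 0.7 even from structure-based simulation.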